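Gene therapy vectors can make a macaque produce an antibody that depletes chosen cells for months. Experience with HIV antibodies suggests that immune rejection will soon end the effect. Yet a simple mouse–macaque hybrid can persist. The evidence is thin, but HIV antibodies possibly mislead because they are unusually heavily mutated.

An expectation carries the peculiarities of its source into every case where it is applied. Consider a scheduling problem.

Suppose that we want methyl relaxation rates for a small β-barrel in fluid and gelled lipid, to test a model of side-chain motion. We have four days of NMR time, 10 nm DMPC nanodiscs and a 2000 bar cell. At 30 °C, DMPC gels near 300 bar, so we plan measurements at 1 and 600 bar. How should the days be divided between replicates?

The schedule assumes that a boundary found without protein holds with protein present. Such transfers hide whatever distinguishes the new case. Pure DMPC, like the HIV antibodies, supplies the expectation, while the loaded disc, like the hybrid, departs from it. Here the departure is known to be toward later gelation. Both pressures would sample mostly fluid lipid, and replication could lend precision to a false conclusion that phase does not affect motion.

One small barrel raises the midpoint by 600–650 bar, equivalent to lowering the melting temperature about 10 °C. Expect it near 900–950 bar. Spend the first day taking proton spectra of loaded and empty discs every 100 bar, equilibrating for 15 minutes per step. Find the loaded discs' acyl-chain inflection, then split the remaining time between pressures well to either side, perhaps 1 and 1400 bar. Describe the upper condition as gelled outer lipid, since simulations indicate that the two innermost shells stay disordered.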